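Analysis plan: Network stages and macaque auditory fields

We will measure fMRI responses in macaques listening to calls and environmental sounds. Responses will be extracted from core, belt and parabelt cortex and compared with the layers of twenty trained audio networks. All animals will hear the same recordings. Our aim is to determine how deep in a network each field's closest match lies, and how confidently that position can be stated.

Rationale. In time-averaged human auditory fMRI, group-averaged layer assignments replicate closely under regression and under representational similarity analysis (RSA), but agree only weakly between them. Resampling under one metric cannot reveal this. The size of the disagreement isn't established in macaques, so we will measure it.

Assignment. For each animal, cross-validated ridge regression will select each voxel's layer by noise-corrected explained variance, and we will take the field's median. For RSA, we will z-score units and voxels, compute one minus the Pearson correlation for every sound pair, and select the layer whose dissimilarities best match the field's by Spearman correlation. Depths will be scaled from 0 to 1 and averaged across animals.

Main check. Across the 60 network-field pairs, we will correlate depths between two halves of the animals under each metric, and then between metrics. Agreement well below both reliabilities will indicate method dependence.

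Inference. Field differences will be tested under each metric separately, paired within network. Only orderings supported by both will enter our conclusions.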